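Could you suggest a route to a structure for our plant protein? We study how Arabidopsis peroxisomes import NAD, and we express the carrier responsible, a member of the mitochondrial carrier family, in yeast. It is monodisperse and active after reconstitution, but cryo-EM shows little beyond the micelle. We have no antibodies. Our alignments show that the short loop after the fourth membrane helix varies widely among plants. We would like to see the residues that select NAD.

The usual first attempt would be a BRIL insertion with an anti-BRIL Fab. That adds mass, but the connecting helices can flex enough to wash out the residues you want to see.

Try giving your carrier an existing epitope first. A published nanobody recognizes the loop between helices 4 and 5 of uncoupling protein 1. A mammalian mitochondrial donor is acceptable because the shared fold is what counts.

Confirm that your variable loop is comparable in length and tolerates mutation. Guided by a superposition, substitute the donor's complete epitope segment of about 20 residues, keeping the helices in register and omitting linkers. Match the surrounding residues that prop up the loop or meet the nanobody. Transfer TC-Nb4's Fab-binding framework residues to the nanobody, then assemble it with your chimera, NabFab and the anti-Fab elbow nanobody. Verify coelution.

Transfer across the family is plausible but untested, so compare yield and NAD transport with wild type, and assess the membrane helices in a short collection. Treat the graft as artificial, and use BRIL if the loop proves necessary.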